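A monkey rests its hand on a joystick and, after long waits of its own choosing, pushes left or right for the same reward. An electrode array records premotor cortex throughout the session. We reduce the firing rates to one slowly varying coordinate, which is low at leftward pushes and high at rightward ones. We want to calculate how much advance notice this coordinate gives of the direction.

Model the coordinate as a random walk between two reflecting walls. A push occurs only when it touches a wall while a rare, independent gate is open. The walk usually forgets its position before the next push, so it forecasts essentially nothing.

Now condition on a push. The walk must be at a wall, and it diffuses away as we look backward. At lead t, with relaxation time τ, ideal accuracy is approximately 1/2 + (2/π)exp(−t/τ), except near zero. That gives about 73% at τ from memory alone. Permuting labels destroys this real separation and therefore declares it significant.

Since conditioning created the ramp, remove the conditioning. Sample past-only windows S regularly, and label outcomes R as left, right or nothing within each horizon, at natural frequencies. Estimate I = H(R) − H(R|S), with H denoting entropy, as the held-out log loss saved by including S. Score direction and timing separately.

The model also supplies the aligned curve's null: simulate fitted dynamics, gate pushes at the observed rate and decode identically. This idealised argument shows that ramps are insufficient, without excluding real prediction.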